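Has a runner retained all the water that doesn't reappear as urine? Rehydration scores often assume so. Yet unabsorbed carbohydrate from a concentrated milk drink holds water in the bowel, and that water leaves in stool while being scored as retained. Any total named after one component can conceal another, however precisely it is measured.

**Worked case**

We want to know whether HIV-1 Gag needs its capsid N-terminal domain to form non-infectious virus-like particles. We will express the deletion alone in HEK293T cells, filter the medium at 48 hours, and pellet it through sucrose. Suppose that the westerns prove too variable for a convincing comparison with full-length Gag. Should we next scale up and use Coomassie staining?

Scaling up would sharpen the total without identifying its contents. Pelleted Gag corresponds to the retention score, and particles to water actually absorbed. The hidden contribution is probably aggregated Gag on membrane fragments that pass the filter. A better band could therefore make a needed domain look dispensable. Unlike stool, this material isn't collected separately and subtracted, so we must look for the particles themselves.

This deletion can give a Coomassie-visible band while forming no recognizable particles. The next experiment is thin-section electron microscopy. Fix producer cells at harvest from independent transfections, alongside full-length and empty-vector controls. Seek spherical buds and dense shells about 100 nm across. Broad membrane patches alone suggest defective assembly. If band and sections disagree, image the pellet too before judging the domain.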